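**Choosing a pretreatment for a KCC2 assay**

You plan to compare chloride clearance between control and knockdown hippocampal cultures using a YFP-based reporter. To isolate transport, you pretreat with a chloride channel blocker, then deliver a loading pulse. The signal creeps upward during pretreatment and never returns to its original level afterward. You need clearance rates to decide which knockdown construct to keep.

Subtracting the creep as acidification could make functioning KCC2 look weak and lead you to the wrong construct. The blocker may depolarize neurons, sustaining chloride entry through other pathways while the transporter works against it.

**Check first.** Apply the blocker alone after a stable period in tetrodotoxin and vehicle. Repeat with bath chloride reduced to about 8 mM by gluconate substitution. Creep that disappears favors influx, while continued creep suggests pH or optical effects. Verify pH independently, since substitution can shift it. In current clamp, measure responses to the blocker, the loading stimulus and both.

**Confirm.** Use gramicidin patches to establish whether voltage lies above chloride reversal, as passive entry requires. See whether a minute of 20 mM potassium reproduces the creep, bearing in mind that this also hinders KCC2.

**Adjust the assay.** Measure pulses from the settled drug baseline, keep baseline, peak and recovery separate, and try several blockers, since they may affect transport too. The voltage explanation remains unproven, so check whether clamping prevents the creep before ranking constructs.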